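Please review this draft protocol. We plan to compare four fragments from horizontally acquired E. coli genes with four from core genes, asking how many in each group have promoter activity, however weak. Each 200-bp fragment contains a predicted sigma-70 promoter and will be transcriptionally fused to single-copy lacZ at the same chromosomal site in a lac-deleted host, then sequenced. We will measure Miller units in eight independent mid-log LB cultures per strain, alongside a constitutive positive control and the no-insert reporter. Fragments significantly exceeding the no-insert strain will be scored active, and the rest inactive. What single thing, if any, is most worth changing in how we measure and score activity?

The phrase I have to design around is "however weak", because it makes any reproducible excess over background count as a promoter. Copy number, chromosomal position and cloning errors are covered by the single-copy, same-site, sequenced fusions, and the lac deletion removes endogenous LacZ. Eight independent cultures should resolve small differences, so more replication isn't my priority.

I do wonder about H-NS, which preferentially silences AT-rich acquired DNA. However, these short fragments have lost the flanking DNA that supports extended silencing, and repression is usually incomplete. It could still hide a promoter's potential, but a count of those active in this host in mid-log LB remains meaningful.

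Is the no-insert strain the right zero, though? Its signal comes from things like upstream readthrough and cryptic initiation near the reporter. Adding 200 bp changes the leader of those transcripts, and can alter their termination, stability or translation. A fragment with no promoter could therefore sit slightly above the empty reporter. Conversely, one that reduces readthrough could contain a real weak promoter and still sit at or below it. These shifts hardly matter for strong promoters, but could be as large as the weakest signals I'm trying to count. Replication only measures them more precisely, and a more sensitive substrate amplifies them too. They may also track base composition, and with four fragments per group, one wrong call moves the result by 25 percentage points.

I need a baseline that keeps each insert almost intact while disabling its promoter. The predictions make that practical, since I can mutate the critical bases of each −10 element. A fragment that stays far above background after mutation would point to another promoter within it.

The risk most worth fixing is miscalling weak promoters against an unmatched baseline. I would add a matched −10 mutant for each fragment and base the weak calls on a reproducible drop in that mutant, reporting fragments with neither a drop nor substantial expression as having no detectable activity under these conditions.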